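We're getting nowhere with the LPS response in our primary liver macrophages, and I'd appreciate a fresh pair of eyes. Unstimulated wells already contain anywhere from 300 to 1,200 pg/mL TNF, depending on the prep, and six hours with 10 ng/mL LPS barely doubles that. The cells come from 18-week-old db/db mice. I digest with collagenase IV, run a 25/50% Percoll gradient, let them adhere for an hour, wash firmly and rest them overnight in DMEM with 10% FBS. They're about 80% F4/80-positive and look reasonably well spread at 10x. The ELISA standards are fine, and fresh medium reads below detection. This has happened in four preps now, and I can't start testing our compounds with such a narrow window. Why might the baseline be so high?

I suspect endotoxin exposure during isolation, most likely from the collagenase. That would both raise baseline TNF and make the cells tolerant to your LPS. Your medium blank only excludes TNF in the medium.

- Crude collagenase often carries endotoxin, though Percoll and FBS can too. Test all three with an LAL assay, including spike controls, and substitute low-endotoxin versions.
- Overnight TNF may be carrying over if you add LPS without changing medium. Wash twice and refeed immediately before stimulation.
- Dying fatty hepatocytes and firm washing can activate macrophages. Keep the suspension cold, add a 50 g clearing spin and wash gently.
- The db/db background may contribute, since these livers can already be inflamed.

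Next time, process a lean mouse alongside a db/db, sampling the overnight medium, then at zero and six hours after refeeding with 0, 10 or 100 ng/mL LPS. If refeeding restores the window, it was carryover. High baselines in both mice implicate the procedure, while a high baseline only in db/db points to the liver itself. Polymyxin B in culture won't settle this, because it cannot undo earlier exposure.

If only db/db is high, inspect at 40x and streak the overnight medium on agar. Livers from mice on choline-deficient high-fat diets can carry bacteria into preps, probably from the gut, though this may not apply to db/db. If bacteria grow, add penicillin, streptomycin and gentamicin from digestion onward in both groups.

If induction stays below about fivefold, try a 48-hour rest, or screen compounds in lean or bone marrow-derived macrophages and confirm hits in db/db cells.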